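A microscopist would assume that a lamin protein found at the nuclear rim has assembled into the meshwork there. However, its lipid anchor can hold even a poorly assembling mutant in place, so mutants must also be examined without the anchor.

The adhesion protein vinculin is similarly secured twice, by two contacts that keep it folded shut. Weakening just one yields no droplets with its partner talin, whereas disrupting both does. Either example shows one attachment concealing the loss of another.

**Exercise**

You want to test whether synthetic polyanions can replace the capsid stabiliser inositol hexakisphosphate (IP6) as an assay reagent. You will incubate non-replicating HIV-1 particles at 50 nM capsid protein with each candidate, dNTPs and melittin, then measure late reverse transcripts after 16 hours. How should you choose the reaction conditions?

**Solution**

The readout reports success without identifying what supported it. Capsid stabilisation corresponds to lamin assembly or the first vinculin contact, while unstripped membrane may supply the second attachment. Inactive candidates could then pass as IP6 substitutes.

Do not choose melittin by DNA yield alone. Limited evidence indicates that below about 2.5 µg/mL, late products form at this input without any IP6. Since no mutation is removing the second support here, find the dose empirically. Centre a series on 10 µg/mL, using 1, 2.5, 5, 10 and 20, with and without 40 µM IP6. Test candidates where the ratio of late copies has reached a high plateau and supplemented yield is strong, keeping both controls on every plate.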